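When does a reassuring number mean very little? Consider a drug that slowly releases carbon monoxide. It can benefit mice without detectably increasing the gas in the target organ, probably because a modest, fleeting contribution disappears among the fluctuating amounts already there.

Or consider brain cells responding to an oscillating current. Many fire in two clusters, half a cycle apart. Averaging their timing makes one cluster offset the other, so a vigorous response scores near zero. Each number combines things that need to be seen separately.

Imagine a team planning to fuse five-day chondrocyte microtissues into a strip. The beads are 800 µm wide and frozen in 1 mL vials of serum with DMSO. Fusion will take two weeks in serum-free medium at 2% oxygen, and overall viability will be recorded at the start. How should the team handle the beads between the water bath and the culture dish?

Any handling method will be judged here by a figure that lumps outside and inside together, and such figures shrink localised effects. The bead's interior acts like the organ's existing gas, concealing by bulk, whereas the neurons conceal by opposition. The outermost 10 µm could die and viability would still be 93%. A harmful method would seem gentle, although it had destroyed the very faces that must unite.

Experience with cartilage identifies the method to avoid. Dropping thawed beads directly into serum-free medium can kill their surface cells, leaving persistent seams that lack glycosaminoglycan and stain weakly. The presumed cause, still unproven, is a sudden fall in the osmotic pressure exerted by proteins. The team should therefore withdraw DMSO and protein separately, using warm solutions. Each vial goes first into 10 mL of DMSO-free medium containing 90% serum. Five minutes in 50% serum and five in 10% follow, and the serum-free wash comes last.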